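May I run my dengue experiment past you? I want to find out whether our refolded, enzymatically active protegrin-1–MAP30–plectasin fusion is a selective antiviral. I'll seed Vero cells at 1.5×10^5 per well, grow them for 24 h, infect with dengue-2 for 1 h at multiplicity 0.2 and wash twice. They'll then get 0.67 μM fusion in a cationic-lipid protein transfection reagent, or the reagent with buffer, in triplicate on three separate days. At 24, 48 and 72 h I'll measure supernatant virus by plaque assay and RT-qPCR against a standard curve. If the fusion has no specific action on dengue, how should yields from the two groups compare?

I start from what a yield-reduction assay assumes: treated cells must remain equally capable of making virus. That suits a compound that leaves host machinery alone. MAP30, however, is a ribosome-inactivating protein that depurinates the host's 28S rRNA, and dengue depends on those ribosomes.

Is the dose enough to matter? Proteins of this type are often fairly harmless outside cells because they enter poorly, but here I have an active enzyme and a reagent intended to deliver it into the cytosol. They typically inhibit cell-free translation at nanomolar concentrations or below, so even a small fraction of 0.67 μM getting in could suffice. Protegrin might add membrane damage. The reagent-only control captures neither effect, and toxicity measured without the reagent would be misleadingly low.

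I also wonder about fusion carried into the plaque assay, but serial dilution should make that minor. Agreement with RT-qPCR wouldn't establish selectivity anyway, because impaired cells produce both fewer genomes and fewer infectious particles.

So I expect lower yields with the fusion by both assays even without any specific action on dengue, probably with a widening gap as control infection spreads, until the controls plateau. The size depends on delivery. I would titrate the fusion with the same reagent in uninfected cells at matching density and times, measuring protein synthesis by puromycin incorporation as well as viability, since translation can stop before cells die. I would also include a catalytically inactive MAP30 fusion. Only virus reduction at doses well below those impairing host translation would support selectivity.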